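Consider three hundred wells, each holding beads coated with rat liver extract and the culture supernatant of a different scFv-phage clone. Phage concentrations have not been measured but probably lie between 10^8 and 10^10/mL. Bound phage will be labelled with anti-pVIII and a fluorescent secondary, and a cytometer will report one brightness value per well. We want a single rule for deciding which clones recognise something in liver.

Ordinarily one washes before adding anti-pVIII, but this lets abundant nonbinders look positive. Brightness is roughly (specifically bound phage + stuck phage) × antibody per phage. Stuck phage increase with titre, so steady background requires antibody per phage to fall as titre rises. Free phage should provide that compensation by absorbing antibody, while binders still stand out by loading more phage onto beads. Hence, add anti-pVIII at 1 µg/mL to the unwashed mixture, shake for an hour, and wash afterwards. This explanation is untested, so compare both orders using dilutions of phage lacking scFv and, ideally, a known binder.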